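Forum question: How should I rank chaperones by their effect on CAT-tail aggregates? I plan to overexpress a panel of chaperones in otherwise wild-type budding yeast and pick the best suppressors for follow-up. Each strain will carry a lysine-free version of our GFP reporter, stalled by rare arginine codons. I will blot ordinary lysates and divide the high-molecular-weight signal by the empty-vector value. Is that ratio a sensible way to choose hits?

Best answer: Your ratio needs aggregates in the empty-vector strain, and that reporter shows none in plain wild-type extracts, even though it gains tails. You would be dividing by background.

Try a Protein A ZZ reporter with three N-terminal HA copies, all ZZ lysines changed to arginine and lysine-free junctions. Follow it with a hammerhead ribozyme and in-frame GFP, without an intervening stop. This produces an aggregate-like smear, though the support is limited and comes from gel migration alone. The cause of the difference is unknown, so don't assume that putting ZZ ahead of your existing stall will do.

Clear gently, say five minutes at 1,000 g, boil in SDS and transfer right up to the wells. Run lysine-containing and early-stop controls in wild-type and rqc2Δ cells, with an ordinary reporter in ltn1Δ cells as the positive control. Don't count the discrete full-length fusion as aggregate.

Proteasome inhibition plus immunoprecipitation does reveal aggregates of your GFP, but that ranking need not apply to uninhibited cells. Start ranking only when your empty-vector strain shows an Rqc2-dependent smear near the wells.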